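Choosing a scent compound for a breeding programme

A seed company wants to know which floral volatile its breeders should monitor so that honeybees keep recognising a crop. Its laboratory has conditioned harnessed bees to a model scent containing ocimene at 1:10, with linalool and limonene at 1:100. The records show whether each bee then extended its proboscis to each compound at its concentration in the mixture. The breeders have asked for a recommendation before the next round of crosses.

The recommendation depends on which compound the bees learnt best, and these records may not reveal it. A strong odour can trigger extension even from a weak memory, so unequally learnt compounds can earn equal scores. Testing everything at 1:100 leaves this ceiling in place. Before advising the breeders, also test every compound about tenfold below the weakest training concentration, here at 1:1000.

1. Prepare each compound at 1:1000, 1:100 and 1:10.
2. Confirm that separate bees can learn and discriminate each at 1:1000, so that poor detection is not read as poor learning.
3. Pilot your delivery system. These dilutions suit hexane on filter paper, and mineral oil releases odours differently. Dilute further if everything matches the blend, or try an intermediate level if all responses vanish.
4. Train at least 30 bees per blend, with three rewarded trials ten minutes apart and another next morning.
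5. Test components without reward, from weakest to strongest, randomising their order within each dilution. Between tests, reward the blend for 0.5–1 second to limit extinction without satiating the bees. Analyse those that keep answering the blend, and report exclusions.
6. Repeat with each compound dominant and with equal proportions. If concentration drives learning, the advantage will move with dominance.
7. Apply Cochran's Q, then compare each stimulus with the blend by McNemar's test at 0.05/9, or 0.0056. Give proportions too, because nonsignificance does not establish equality.

Put forward the compound that sustains a response near the blend's at 1:1000, if one does. The ranking belongs to this mixture alone and cannot be reliably predicted by training on single compounds. The dilution guideline rests on narrow evidence, which makes the pilot important. Ascending tests also give stronger stimuli the benefit of extra training, so use separate bees for each dilution if those effects must be distinguished.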